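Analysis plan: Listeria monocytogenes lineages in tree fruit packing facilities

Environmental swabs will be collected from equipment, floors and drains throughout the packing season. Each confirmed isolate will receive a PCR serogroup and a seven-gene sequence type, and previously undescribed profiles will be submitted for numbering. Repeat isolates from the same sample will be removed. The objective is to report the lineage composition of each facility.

A IIb result arises when the PCR detects ORF2819, a marker found in lineage I and in some lineage III strains. Because lineage III can be common in packinghouses, serogroup alone could undercount it.

Known types, and new types sharing six alleles with a member of an established clonal complex, will take the corresponding lineage. All others will be assigned from a neighbor-joining tree of concatenated, aligned MLST sequences with references from all four lineages. Clear clustering will override serogroup. Ambiguous isolates will remain unconfirmed pending genome sequencing.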